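A honeybee extends its proboscis to an odour it associates with sugar. I've been reading that bees trained on a blend can respond equally to every component, and show unequal learning only when the odours are diluted. Probably a strong stimulus triggers even a weak memory. An easily satisfied test conceals differences.

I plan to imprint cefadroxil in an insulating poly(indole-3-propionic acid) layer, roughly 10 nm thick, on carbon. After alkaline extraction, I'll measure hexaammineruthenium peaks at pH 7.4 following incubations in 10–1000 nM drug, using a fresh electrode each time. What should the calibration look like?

A fast probe at a thin barrier may be another easily satisfied test. The probe is my strong odour, and the remaining access is the weak memory that still produces a full response. I suspect a nearly flat line, which I could mistake for poor affinity.

Dilution won't transfer from the bees, since less probe mostly just scales the current down. I need a probe that the extracted layer still obstructs. For the related indole-3-acetic acid polymer, that is ferricyanide, although hexaammineruthenium is also blocked before extraction. I'll try ferricyanide at 10 mM, follow both probes from bare carbon through coating, extraction and rebinding, and calibrate with the one whose fractional drop best exceeds the non-imprinted control's.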